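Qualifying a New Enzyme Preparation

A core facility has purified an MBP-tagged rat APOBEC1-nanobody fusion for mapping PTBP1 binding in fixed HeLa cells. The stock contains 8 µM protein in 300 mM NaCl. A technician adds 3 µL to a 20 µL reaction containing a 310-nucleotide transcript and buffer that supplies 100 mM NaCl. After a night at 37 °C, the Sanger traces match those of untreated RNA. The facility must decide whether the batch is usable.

This assay cannot settle the matter, because the reaction is too salty. Each component contributes stock salt concentration × added volume / reaction volume. The protein adds 300 × 3/20 = 45 mM, bringing the total to 145 mM. Editing can be undetectable by Sanger at just 75 mM, and likewise at 25 °C.

Concentrate the protein to 24 µM and add 1 µL, giving 1.2 µM enzyme and 15 mM NaCl. Bring NaCl to 20 mM in 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor. Incubate with 0.1 µM RNA for 16 hours at 37 °C. Measure sense-strand peak heights as T/(C+T), expecting only about 25% at favorable sites.

The inhibition is reversible and useful during mapping. Bind and wash in ice-cold phosphate-buffered saline, rinse twice in cold low-salt buffer, and warm to 37 °C overnight to edit.

The evidence is narrow and laboratories report mixed results, so test each construct at 20, 50, 75 and 150 mM NaCl beside a no-enzyme control.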